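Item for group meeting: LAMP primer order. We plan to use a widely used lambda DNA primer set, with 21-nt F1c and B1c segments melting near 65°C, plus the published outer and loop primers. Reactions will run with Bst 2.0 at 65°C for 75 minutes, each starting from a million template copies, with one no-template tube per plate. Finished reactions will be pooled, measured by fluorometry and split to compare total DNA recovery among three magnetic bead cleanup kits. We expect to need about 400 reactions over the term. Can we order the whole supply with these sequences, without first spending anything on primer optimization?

What does this experiment need from the primers? It needs plenty of DNA. Detection limit and speed hardly matter, and those are what optimization usually buys.

Could amplification be too slow? I start with a million copies and want several micrograms. That is roughly ten trillion repeats of a short amplicon, or about 25 doublings. With loop primers, LAMP normally covers that well within half an hour. Even at half speed, it would plateau before 75 minutes.

Is a melting temperature near the reaction temperature a problem for F1c and B1c? No, that is the usual design target. These segments fold back onto their own strand, so their partners are at high local concentration. A length of 21 nucleotides is ordinary too.

What about primer artifacts or carryover? A 75 minute run could turn some no-template tubes positive. But a million real templates have a large head start and should consume the reagents first. One blank per plate seems enough, since nobody is making a diagnostic call.

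Could variable product bias the kit comparison? Pooling gives every kit the same input. LAMP makes a mixture of concatemers, so the ranking will apply to that kind of DNA, but new primers would not change that. Leftover primers add relatively little signal with a dye selective for double-stranded DNA.

How much am I committing to? Assuming 25 µL each, 400 reactions total 10 mL. At standard concentrations, that takes about 16 nmol of each inner primer, 2 nmol of each outer primer and 4 to 8 nmol of each loop primer. Optimization could easily cost more than the entire order.

I am confident you can order the whole supply with the published sequences and skip optimization.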